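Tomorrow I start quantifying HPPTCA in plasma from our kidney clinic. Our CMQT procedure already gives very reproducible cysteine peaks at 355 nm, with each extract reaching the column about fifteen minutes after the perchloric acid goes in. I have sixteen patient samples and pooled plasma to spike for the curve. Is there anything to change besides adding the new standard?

Let all samples and standards stand for five hours at room temperature after adding the acid, and only then centrifuge and inject. Avoid ice, neutralization and reagent cleanup, because this is when surplus CMQT slowly tags HPPTCA. At fifteen minutes you would see little or none of it, however good the quickly labelled cysteine looks. Once developed, the signal is steady for two days or more. The timing has had little independent testing, so reinject one extract every hour and the following morning, and run your patients where its response is level.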